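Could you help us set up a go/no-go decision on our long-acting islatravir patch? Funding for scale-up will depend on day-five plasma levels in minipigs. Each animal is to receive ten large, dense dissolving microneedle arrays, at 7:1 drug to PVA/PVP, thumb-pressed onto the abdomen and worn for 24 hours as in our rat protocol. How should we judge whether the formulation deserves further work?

Your 24-hour wear comes from rats, and it could sink a usable formulation. In living minipigs, these drug-heavy, poorly soluble tips can need two days or more to dissolve. Taking them off after one delivers under 1% systemically, however well they perform in rats or excised skin.

Covered wear for 48 hours dissolves most tips and keeps plasma drug detectable through at least day five. Absorption varies widely, at roughly 5–60%, so assess each animal against intravenous data. Double the wear, and base the funding decision on those profiles.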